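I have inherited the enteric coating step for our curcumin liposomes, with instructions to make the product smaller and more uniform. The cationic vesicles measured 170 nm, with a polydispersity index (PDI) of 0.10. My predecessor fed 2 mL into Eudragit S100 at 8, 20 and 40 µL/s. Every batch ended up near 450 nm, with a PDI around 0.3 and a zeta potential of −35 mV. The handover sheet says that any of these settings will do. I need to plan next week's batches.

Even the quickest of those additions lasted 50 seconds. Time is volume divided by rate, so the others took 100 and 250 seconds. In each case, early vesicles probably became coated and negative while positive ones were still arriving to stick to them. The batches could match because they all aggregated alike, which spare polymer alone would not prevent. The zeta potential only tells me that polymer adsorbed. I want all the vesicles to reverse charge together, so that they repel each other.

I will first record size, PDI and zeta potential for fresh uncoated vesicles. Then I will add 2 mL of 5 mM lipid to 2 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, keeping that order so polymer is in excess throughout. I will stir at 1000 rpm on ice for 30 minutes.

The comparison that matters most is between 8 µL/s, 250 µL/s (eight seconds) and one quick shot, each in replicate. I will adopt whichever reliably stays closest to the uncoated size and PDI, allowing some tens of nanometers of growth. I can call rate irrelevant only if the quick shot fails to help too.

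Should clumps remain, I will stir harder, dilute the vesicles or raise their charge. I will also move the polymer concentration both down and up with everything else fixed. Too little causes aggregation, and S100 tends to improve up to 2.5 mg/mL, but I cannot assume that more keeps helping. I will avoid going as low as 0.25 mg/mL polymer or as high as 10 mM lipid, since either can produce visible aggregates.

Finally, I will book electron microscopy, because a low PDI can hide clusters. The mechanism is inferred, and the rate evidence covers one bench formulation with no known optimum, so my own batches must show how much we gain.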